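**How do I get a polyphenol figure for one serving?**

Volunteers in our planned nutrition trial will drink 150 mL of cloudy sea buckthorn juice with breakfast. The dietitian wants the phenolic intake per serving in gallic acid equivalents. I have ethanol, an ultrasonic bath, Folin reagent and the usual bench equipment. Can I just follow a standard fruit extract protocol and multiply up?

**Best answer**

Check where your protocol removes the solids. Most do so before adding reagent, and with this juice that makes the figure about 20 to 33% lower than removing them afterwards. Nylon filtration and high-speed centrifugation both have this effect, even after sonication in 80% ethanol.

Pass the juice through 400 mesh cloth, mix 1 mL with 4 mL of absolute ethanol and sonicate for 30 min. Take the extract, still turbid, through the whole Folin reaction. Only then filter through 0.22 μm Nylon 66 and read at 760 nm. Your gallic acid standards and reagent blanks need the same filtration, and you should subtract a sample blank made without Folin reagent.

Milligrams per serving equal the extract concentration in mg/L × 5 × any further dilution × 0.150 L.

The larger figure has not been shown to be the true phenolic content, so describe the preparation alongside it. Give the dietitian the value as Folin gallic acid equivalents of strained juice, filtered after colour development.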